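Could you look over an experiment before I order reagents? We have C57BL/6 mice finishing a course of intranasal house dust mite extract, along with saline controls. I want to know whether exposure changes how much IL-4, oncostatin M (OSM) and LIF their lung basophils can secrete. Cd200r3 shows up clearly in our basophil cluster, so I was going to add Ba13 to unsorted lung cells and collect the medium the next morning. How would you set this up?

Order the anti-FcεRIα antibody MAR-1 and make it your main stimulus. In digested lung, Ba13 at 1 µg/mL may release none of your three cytokines detectably, even though the basophils transcribe Cd200r3. MAR-1 at that concentration elicits all three, and your saline controls should respond without priming or added IgE. This rests on limited evidence and laboratories do not all agree, so try the two side by side on spare lung before committing the cohort.

1. Perfuse and mince each lung. Incubate it in supplemented DMEM containing collagenase IV (1.6 mg/mL) and DNase I (100 µg/mL) at 37°C. Draw it through an 18-gauge needle after 30 minutes and stop at 45.
2. Strain through 70 µm mesh and lyse the erythrocytes. Put one million cells in each well of a 96-well plate, in 200 µL of serum-containing DMEM.
3. Add MAR-1 to 1 µg/mL. Give both treatment groups their own unstimulated and isotype wells, because dust mite can raise resting as well as stimulated OSM. Ba13 wells are optional and will probably stay flat.
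4. Harvest for ELISA after 3 hours. Waiting until morning increases background and risks missing LIF, which is no longer elevated at 24 hours. Use separate 24-hour wells if persistence interests you.
5. Confirm that MAR-1 lifts IL-4 above isotype. If it does, a blank Ba13 result points to the stimulus rather than to scarce cells or an insensitive assay.
6. Count basophils by flow cytometry in each sample, since greater output need not mean more cells. Check for mast cells with c-Kit, and for FcεRIα on eosinophils.

To name basophils as the source, follow up with depletion or purification. MAR-1 can also engage some Fcγ receptors, and neutrophils carry OSM transcripts.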